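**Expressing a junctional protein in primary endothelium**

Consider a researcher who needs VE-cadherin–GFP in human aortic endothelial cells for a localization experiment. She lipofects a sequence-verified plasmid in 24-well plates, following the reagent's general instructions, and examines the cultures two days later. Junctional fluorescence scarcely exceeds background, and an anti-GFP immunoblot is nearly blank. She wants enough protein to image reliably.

Delivery is only one obstacle. Cytosolic plasmid can activate cGAS–STING and the kinases TBK1 and IKKε, provoking an interferon response thought to silence the transgene. Raising the DNA dose leaves this defense intact, whereas temporary inhibition with MRT67307 increases protein about four- to fivefold, even in fully supplemented medium.

Seed 40,000 cells per well a day ahead. Allow 2.5 µg DNA per million cells, which is 100 ng here. Dilute it with 0.2 µL P3000 in 50 µL Opti-MEM, add 0.75 µL Lipofectamine 3000 diluted in another 50 µL, and incubate for 10 minutes.

**The inhibitor must be present at 5 µM from immediately before the complexes are added until about 24 hours.** Replenish it when rinsing off the complexes at 4 hours, a rinse that remains necessary to limit toxicity. Pretreatment alone fails. Withdraw the drug at 24 hours and fix at 48.

Support for the method rests mainly on bulk immunoblots. Compare against inhibitor-free wells, count fluorescent cells, and verify that the fusion reaches junctions and responds normally to a stimulus such as thrombin.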